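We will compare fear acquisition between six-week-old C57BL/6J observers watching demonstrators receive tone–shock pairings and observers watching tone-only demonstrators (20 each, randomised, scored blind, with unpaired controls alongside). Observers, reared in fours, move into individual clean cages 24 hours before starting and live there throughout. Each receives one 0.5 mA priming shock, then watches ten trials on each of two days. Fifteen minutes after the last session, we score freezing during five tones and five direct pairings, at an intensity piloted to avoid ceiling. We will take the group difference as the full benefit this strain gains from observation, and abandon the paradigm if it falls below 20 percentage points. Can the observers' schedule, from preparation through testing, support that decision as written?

The decision requires an effect close to the strain's full benefit, so anything that shrinks it matters even when applied equally to both groups.

The priming shock could produce some generalised freezing, but it is shared, and intensity has been piloted against ceiling. Twenty tone-only exposures could slow later conditioning in controls, but that would enlarge the difference, and the unpaired group helps interpret it. Fifteen minutes is too short to consolidate the second session, although the first will have had about a day, and lingering arousal is addressed by the unpaired controls.

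Precision is adequate for a coarse decision. Assuming a standard deviation of 20 points, 20 mice per group give a standard error near 6 points, so only results near the cutoff would be ambiguous.

Housing is harder to dismiss. The 24 hours of separation become at least 48 by testing, spanning priming, both observation sessions and the intervening consolidation. These are adolescents reared in groups, and stress responses and social motivation can shift within hours to days. Isolation might heighten interest in a demonstrator, but it might also weaken socially acquired fear or raise control freezing. Randomisation cannot cancel a change in responsiveness to demonstrator distress, because tone-only observers have no such distress to respond to. Every group is isolated, so none reveals the size of this effect. Losing just a third of a true 27-point benefit would give 18 points and trigger abandonment.

As written, the schedule measures the benefit in recently isolated adolescents and cannot establish the strain's full benefit. Observers should instead remain with familiar cagemates throughout, in pairs established well beforehand. Each pair should share one treatment, to prevent fear passing between groups, and the analysis should account for cage. The 20-point rule can then be applied to that socially housed comparison.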